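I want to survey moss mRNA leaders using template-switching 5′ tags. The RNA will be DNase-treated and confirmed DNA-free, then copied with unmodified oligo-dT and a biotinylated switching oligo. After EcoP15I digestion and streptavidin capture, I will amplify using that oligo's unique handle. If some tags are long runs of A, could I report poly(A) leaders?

Genomic DNA is the usual suspect, but you will have excluded it. More important is that a catalyst handles your molecules before you see them, and catalysts can perform unrequested reactions. Supplementary iron in an oxygenase assay, for example, probably rearranges a fragile peroxide product, and the enzyme gets credit for the wrong compound.

Your reverse transcriptase may similarly switch templates at the primer's free end. That mechanism is unproven, but plain oligo-dT can give primer-containing byproducts, and on the opposite strand those read as runs of A. You could report leaders that never existed.

Use 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo to suppress them. The extra poly(A)-end fragments on the beads lack your handle, so should not amplify exponentially. Compare both primer versions on the same RNA: artefactual runs should decline with the modification. Any survivors still need independent confirmation.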